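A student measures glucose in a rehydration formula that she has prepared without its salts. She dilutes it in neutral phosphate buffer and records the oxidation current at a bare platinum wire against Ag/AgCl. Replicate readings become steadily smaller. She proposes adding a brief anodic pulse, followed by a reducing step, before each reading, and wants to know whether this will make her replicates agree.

1. When is positive cleaning a poor choice for a glucose electrode?

It can backfire when platinum makes hydroxide and nickel oxidizes glucose, probably because oxidized nickel retains gluconate. Such electrodes need roughly −0.2 V for 60 s between scans.

2. Does that concern apply to her wire?

It does not. The wire has no nickel, so platinum itself oxidizes glucose and becomes poisoned.

3. How should she proceed?

She should follow her plan, oxidizing away the adsorbates and then reducing the platinum oxide. She should recalibrate and confirm that repeated standards agree.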